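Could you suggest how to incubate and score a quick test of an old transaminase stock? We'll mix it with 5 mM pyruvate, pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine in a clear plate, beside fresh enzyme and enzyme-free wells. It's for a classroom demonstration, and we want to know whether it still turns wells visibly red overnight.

Your color comes from a precipitate, and particles make absorbance an unreliable measure of amount because they scatter light and spread unevenly. People who need yields from this donor therefore shake the plate upside down, collecting a transparent deposit on clear adhesive film, and read through that film throughout.

Your wells may well turn cloudy too, but you are asking only whether visible red appears. It is red whether suspended, settled or stuck to the wall, so its distribution can't change your answer.

Seal the plate, shake it upright overnight at 37 °C, and inspect it over white paper. If both enzymes give red wells and the enzyme-free wells stay pale, use the old stock.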